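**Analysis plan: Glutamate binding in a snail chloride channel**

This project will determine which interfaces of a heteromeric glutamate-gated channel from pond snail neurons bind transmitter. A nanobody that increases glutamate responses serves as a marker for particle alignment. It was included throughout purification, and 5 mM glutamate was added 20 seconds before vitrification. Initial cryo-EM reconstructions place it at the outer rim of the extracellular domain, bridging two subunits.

We will not classify an empty interface as unable to bind glutamate from this dataset alone. Because the potentiating marker was present first, it may have shut functional pockets at a distance before glutamate could enter.

Before viewing ligand density, we will identify the lids carried by both contacted subunits and flag those pockets as possibly closed but empty. We will refine without symmetry or template ligands, set the contour on a clearly occupied, uncontacted site, and score every pocket at that level, requiring comparable side-chain definition. Tilt and lid closure will be scored separately against agonist-bound and antagonist-bound references.

The deciding comparison will use channel purified without nanobody and exposed to glutamate first, with incubation times recorded. A flagged pocket that fills only in this sample will count as a binding site whose access was probably blocked. Pockets empty in both will be assessed for competition, negative cooperativity and poor resolution, with binding and washout assays as cross-checks.

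The supporting evidence is slight and comes from another receptor. Missing density will not be reported as zero occupancy.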